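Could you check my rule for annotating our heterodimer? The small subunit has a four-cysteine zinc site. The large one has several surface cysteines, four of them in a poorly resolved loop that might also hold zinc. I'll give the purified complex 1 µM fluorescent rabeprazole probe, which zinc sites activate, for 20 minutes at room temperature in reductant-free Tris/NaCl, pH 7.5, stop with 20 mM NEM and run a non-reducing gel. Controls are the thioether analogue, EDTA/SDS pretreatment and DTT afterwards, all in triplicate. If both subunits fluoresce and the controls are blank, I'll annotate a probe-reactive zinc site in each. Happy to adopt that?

The probe starts as a sulfoxide, which activation converts into a thiol-reactive species that attaches through a disulfide. Could that happen without zinc? Acid also activates rabeprazole, but 20 minutes at pH 7.5 should limit this, and a blank EDTA/SDS sample would argue against much spontaneous labelling. A blank thioether control would exclude simple sticking of the dye, while removal by DTT would support a disulfide linkage.

Suppose, then, that the known site on the small subunit activates the probe. Where does it go next? It may react with a zinc ligand there, but it could also reach a nearby thiol before being captured. The large subunit holds several surface cysteines within the same complex, and the buffer contains no competing thiol. Even after attachment, the probe could pass to one of those cysteines by thiol-disulfide exchange.

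Do the conditions prevent this? Using 1 µM probe limits indiscriminate reaction, but does little against transfer between bound partners. NEM blocks free thiols and limits scrambling during gel preparation, yet cannot undo movement during the incubation. The gel records where the probe finished, which need not be where it was activated.

Would the controls expose such transfer? The thioether would remain inert, EDTA/SDS would destroy the small subunit's site and so blank both bands, and DTT would strip both. One zinc site could therefore give exactly the pattern expected from two, in all three replicates. The loop may well bind zinc, but four poorly resolved cysteines could equally be accessible acceptors.

I would not adopt the rule. Record the large subunit as labelled within the complex, and test it separately from the small one with the same controls. If it stays folded, contains zinc and still labels, annotate a probe-reactive zinc site on it, leaving the loop assignment provisional. If it fails any of those conditions, leave it unannotated, recognising that a real site might need its partner.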